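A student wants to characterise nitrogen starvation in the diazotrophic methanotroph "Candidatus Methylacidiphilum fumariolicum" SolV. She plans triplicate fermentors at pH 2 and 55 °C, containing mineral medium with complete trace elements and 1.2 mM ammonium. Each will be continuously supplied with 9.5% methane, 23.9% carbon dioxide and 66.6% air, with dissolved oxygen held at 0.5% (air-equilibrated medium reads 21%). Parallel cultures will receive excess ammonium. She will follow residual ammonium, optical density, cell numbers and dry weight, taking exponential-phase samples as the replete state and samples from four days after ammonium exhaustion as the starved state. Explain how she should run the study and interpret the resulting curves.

I first ask what separates the late samples from the replete ones. The intended difference is having no nitrogen, but the gas is two thirds air, so it supplies about 52% N2, and SolV can fix it. Would oxygen prevent that? The inlet contains about 14%, but the cells experience the dissolved level of 0.5%, about a fortieth of air saturation, which suits their nitrogenase. Complete trace elements supply the molybdenum and iron, and methane supplies the energy.

Could fixation be too slight to matter? The ammonium provides 17 mg nitrogen per litre, enough for roughly 0.15 g of dry biomass. Even with a doubling time of a day or two, four days would multiply that severalfold. I would therefore expect ammonium to vanish, perhaps a short lag, and then slower but continued increases in optical density, cell numbers and dry weight. The excess-ammonium cultures cannot cancel this effect, because their nitrogenase stays repressed.

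As planned, she would be comparing growth on ammonium with growth on N2. To obtain starvation, I would replace the air with an argon and oxygen mixture in both arms, keeping dissolved oxygen unchanged. Alternatively, she could hold both well above roughly 2% dissolved oxygen on her scale and confirm that fixation is suppressed. I would also measure total biomass nitrogen per litre, which should plateau near the 17 mg supplied, plus the inoculum. True starvation should show cell numbers levelling off, although optical density and dry weight may still rise as glycogen accumulates. Sustained increases in both cell numbers and biomass nitrogen would mean fixation.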